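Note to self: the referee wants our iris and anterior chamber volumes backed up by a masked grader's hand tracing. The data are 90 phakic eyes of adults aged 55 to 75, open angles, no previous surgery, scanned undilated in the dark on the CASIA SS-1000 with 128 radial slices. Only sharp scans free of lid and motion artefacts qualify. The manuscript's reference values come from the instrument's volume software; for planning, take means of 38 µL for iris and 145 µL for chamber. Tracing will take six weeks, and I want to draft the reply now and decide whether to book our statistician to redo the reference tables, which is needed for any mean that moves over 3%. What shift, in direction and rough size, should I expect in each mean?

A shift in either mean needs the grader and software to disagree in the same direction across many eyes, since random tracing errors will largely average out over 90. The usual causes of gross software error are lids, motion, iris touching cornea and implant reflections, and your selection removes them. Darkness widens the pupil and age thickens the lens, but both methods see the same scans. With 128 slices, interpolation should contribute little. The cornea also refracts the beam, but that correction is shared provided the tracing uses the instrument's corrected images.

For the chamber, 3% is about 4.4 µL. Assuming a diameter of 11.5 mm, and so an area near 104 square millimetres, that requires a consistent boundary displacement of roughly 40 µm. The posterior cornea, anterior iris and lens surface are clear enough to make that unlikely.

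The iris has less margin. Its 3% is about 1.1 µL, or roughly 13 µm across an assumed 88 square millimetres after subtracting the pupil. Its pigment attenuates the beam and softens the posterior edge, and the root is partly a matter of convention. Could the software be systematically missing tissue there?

Nothing in your selection tests that. Excluding lids and motion establishes that the pictures are good, while the referee is asking whether the outlines drawn on them are good. A smaller, perfectly repeatable iris would pass every quality criterion you have listed. Equally, these facts do not prove that any tissue is lost, so they cannot yield a forecast by themselves.

The answer has to come from the limited experimental evidence on such scans. The automatic outlines routinely omit the iris root and often the pupil margin, even when the image is clear. In open angles, correcting them adds around 3 µL, nearly three times your iris threshold. The chamber is slightly overestimated and loses only 1 to 2 µL, well inside its allowance.

Expect the iris to rise about 8%, to roughly 41 µL, and the chamber to fall about 1%, to roughly 144 µL. Book the statistician now to redo the iris tables, and write the reply around an upward iris correction with an essentially unchanged chamber, keeping the figures provisional. Compare paired volumes after the first fifteen eyes, without showing the grader the automatic values. That will confirm the size early, which is worthwhile because the offset varies between eyes and may vary between software versions.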